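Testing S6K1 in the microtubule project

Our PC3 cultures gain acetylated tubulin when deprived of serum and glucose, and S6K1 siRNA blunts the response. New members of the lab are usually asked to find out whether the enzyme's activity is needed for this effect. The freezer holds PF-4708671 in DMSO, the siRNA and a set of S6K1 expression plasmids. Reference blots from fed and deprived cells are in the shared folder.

Most people would first add one dose of inhibitor, confirm that phospho-S6 is gone, and attribute whatever follows to lost catalysis. This falls short because PF-4708671 also increases S6K1 phosphorylation at Thr389, which deprivation decreases. Expect the drug to lower acetylation even in fed cells, as the siRNA does.

1. Chart the kinase's abundance, activity, phosphorylation and location under every treatment. This matters most, because our working explanation is that acetylation relies on dephosphorylated S6K1 in the cytoplasm. The drug produces a heavily phosphorylated form thought to favor the nucleus.
2. Harvest a range of doses at about three hours, and a range of times at about 10 µM. A graded decline is more convincing than one weak band.
3. Match DMSO throughout and deprive a separate dish. These controls account for the solvent and show that the cells can respond.
4. Use one lysate per condition for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and α-tubulin. Assess inhibition from phospho-S6, since a good drug stock makes the Thr389 band darker.
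5. Express acetylated over total tubulin relative to the same quotient in DMSO. This corrects for loading and supplies your own effect size, as there is no accepted one.
6. Verify that acetylation moves opposite to Thr389 phosphorylation, going down with drug and up with deprivation. Phospho-S6 drops in both and cannot distinguish them.
7. Run knockdown and re-expression alongside, to tie the readout to S6K1. Partial effects may reflect cover from S6K2.
8. Before claiming a mechanism, give the drug to S6K1-deficient cells, separate nuclei from cytoplasm, and try kinase-dead, non-phosphorylatable and phosphomimetic rescue. These address other targets, relocation and the need for catalysis, all of which remain open.

The evidence behind this expectation is slim. Do not carry it over to mTORC1 inhibitors, and check Thr389 before substituting another S6K1 inhibitor.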